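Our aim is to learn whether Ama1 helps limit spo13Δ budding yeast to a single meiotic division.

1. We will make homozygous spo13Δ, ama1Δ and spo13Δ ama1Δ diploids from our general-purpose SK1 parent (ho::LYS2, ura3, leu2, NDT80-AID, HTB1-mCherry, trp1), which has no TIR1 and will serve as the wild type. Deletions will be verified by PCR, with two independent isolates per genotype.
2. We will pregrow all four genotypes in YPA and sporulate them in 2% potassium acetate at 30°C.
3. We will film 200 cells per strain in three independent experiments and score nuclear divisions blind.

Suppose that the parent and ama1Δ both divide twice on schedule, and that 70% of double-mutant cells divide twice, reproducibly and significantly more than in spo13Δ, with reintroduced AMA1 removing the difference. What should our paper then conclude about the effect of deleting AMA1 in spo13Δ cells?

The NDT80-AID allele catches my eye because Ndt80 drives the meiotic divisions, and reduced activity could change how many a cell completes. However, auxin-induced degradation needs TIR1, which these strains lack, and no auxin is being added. Even so, the protein is permanently fused to something that could lower its level or activity, and I have to ask whether the same result would appear without that fusion. Nothing in the design tells me. Ndt80 induces both the cyclins that sustain division and the Ama1 that helps end it, so a shortage that otherwise normal cells tolerate could tip the balance in spo13Δ. Loss of Ama1 might then permit a second division that it could not permit alone. An interaction like that would be reproducible, would leave the parent looking healthy, and would reverse when AMA1 was put back.

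The missing comparison is spo13Δ against spo13Δ ama1Δ with native NDT80, so I would build those two strains and film them with the tagged ones. That will show both whether the tag suppresses spo13Δ by itself and whether the rescue needs it. On the supposed results alone, our conclusion should be that Ama1 limits second divisions in the spo13Δ NDT80-AID background, with its effect in untagged cells still unresolved.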